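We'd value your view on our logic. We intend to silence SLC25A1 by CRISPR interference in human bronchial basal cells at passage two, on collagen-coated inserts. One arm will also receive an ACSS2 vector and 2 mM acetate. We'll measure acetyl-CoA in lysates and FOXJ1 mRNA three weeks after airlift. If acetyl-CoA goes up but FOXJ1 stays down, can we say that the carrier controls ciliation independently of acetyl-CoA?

That inference treats a total, measured after breaking cells open, as the supply available to one process, although you will have changed where the supply comes from. Metabolites made by different enzymes probably don't always mix freely in use. A lysate combines them regardless, so it can report plenty while the relevant pool remains low.

Your added acetyl-CoA would come from acetate, whereas the missing share comes from citrate through ACLY. Low FOXJ1 could therefore lead you to reject the very mechanism that is operating.

So no, you couldn't say that. ACSS2 cannot be relied on to substitute in this fate decision. In export-deficient airway basal cells, adding it with acetate lowers ciliated differentiation further, despite its raising total acetyl-CoA. Separate pools are an inference, and the overexpression may itself be harmful.

Make citrate your rescue. Express SLC13A5, which these cells nearly lack, test with and without citrate in the medium, and verify a rise inside the cells. The combination restores ciliation in part, while the transporter alone does not. Add an ACLY knockdown as well. If it reproduces the defect and citrate helps your silenced cells, a failed acetate arm supports dependence on the citrate route.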